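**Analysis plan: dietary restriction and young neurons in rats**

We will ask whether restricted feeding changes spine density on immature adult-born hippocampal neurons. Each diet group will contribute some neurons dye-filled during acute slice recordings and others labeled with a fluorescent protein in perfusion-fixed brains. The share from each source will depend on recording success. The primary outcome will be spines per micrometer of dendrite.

Three-week-old adult-born mouse granule cells filled in slices give slightly more than half the perfused density, sometimes despite excellent fills. Rats could behave similarly, in which case pooling unequal shares would mimic a diet effect.

We will therefore measure filled density divided by perfused density under each diet, matching cell age, layer and imaging depth, and borrow no correction from mice. Our starting analysis will compare diets within each preparation. Densities will remain separate, and we will report a common restricted-to-control ratio only if the preparations agree on it.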